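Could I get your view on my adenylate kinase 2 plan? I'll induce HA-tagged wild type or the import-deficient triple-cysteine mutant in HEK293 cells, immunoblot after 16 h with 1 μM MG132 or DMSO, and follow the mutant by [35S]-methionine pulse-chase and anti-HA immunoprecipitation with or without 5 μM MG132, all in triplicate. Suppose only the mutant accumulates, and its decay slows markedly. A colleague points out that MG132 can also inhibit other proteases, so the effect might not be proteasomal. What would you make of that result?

The useful detail is where the mutant ends up. Without those cysteines, AK2 can't be oxidatively folded and trapped in the mitochondrial intermembrane space, so it is left in the cytosol, within easy reach of the proteasome. MG132 does also inhibit calpains and lysosomal cathepsins, so could either be responsible? Cathepsins would need the protein delivered to lysosomes, a less likely route for a small, soluble protein turning over during a chase. Calpains need calcium activation and usually clip substrates into fragments, and nothing here should switch them on. Meanwhile, 1 and 5 μM are modest doses that inhibit the proteasome well in cells, so I don't think my objection carries much weight here.

The wild type shares the tag and induction system, and its steady level argues against a general rise in expression. The chase then shows directly that existing mutant protein lasts longer. I'd conclude that import-deficient AK2 is degraded in the cytosol, very probably by the proteasome, while imported wild type is protected. Go ahead as planned.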